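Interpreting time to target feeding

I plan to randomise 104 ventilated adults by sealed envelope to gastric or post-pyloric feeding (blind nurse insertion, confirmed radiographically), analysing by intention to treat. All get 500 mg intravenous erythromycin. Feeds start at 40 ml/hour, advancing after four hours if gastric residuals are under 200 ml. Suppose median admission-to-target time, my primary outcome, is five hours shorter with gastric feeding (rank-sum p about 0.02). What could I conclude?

Let's draw the clock we are measuring. It runs from admission through randomisation, tube placement and confirmation to the first feed, and then through advancement to target. Blind post-pyloric placement can take extra attempts and radiographs even with erythromycin, whereas a gastric tube is often already in place. That could easily account for five hours. The delay is a real part of the post-pyloric strategy, so intention to treat rightly includes it.

Could we instead have drawn sicker or older patients into the post-pyloric arm by chance? With about 52 per arm, the standard error of a baseline difference is roughly 0.2 standard deviations. Our p value corresponds to a shift of roughly 0.45 standard deviations in ranked feeding time. If severity correlated with feeding time at, say, 0.3, a typical imbalance would contribute only 0.06, in either direction. Moreover, provided the envelopes kept allocation concealed, the p value already allows for chance imbalance. We have little reason to prefer that explanation.

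So we can conclude that, under this protocol with erythromycin and blind nurse insertion, assigning ventilated adults to gastric feeding gets them to the target rate sooner, with a median about five hours shorter. We should give a confidence interval, which will probably be wide. An earlier start is the likeliest reason, and we can check by splitting the clock at the first feed. The result alone does not establish better tolerance, greater total nutrition or better clinical outcomes.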